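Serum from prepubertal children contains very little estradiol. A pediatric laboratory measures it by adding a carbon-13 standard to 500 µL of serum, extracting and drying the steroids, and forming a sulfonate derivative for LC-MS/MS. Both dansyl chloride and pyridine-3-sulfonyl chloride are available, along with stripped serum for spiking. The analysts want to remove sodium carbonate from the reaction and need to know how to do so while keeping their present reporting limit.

Let n be the amount of extracted estradiol, f the fraction derivatized, and k the response per unit of derivative. The product area is A = kfn. A co-derivatized standard has essentially the same k and f, so both cancel in the area ratio. That ratio can therefore remain correct while signal disappears.

At constant noise and response, however, the quantification limit is proportional to 1/f. The replacement base must preserve f.

The textbook choice, 4-dimethylaminopyridine (DMAP), falls short. Expect f to be roughly 0.4 times its carbonate value with pyridine-3-sulfonyl chloride and 0.7 times with dansyl chloride, raising the limit about 2.5-fold and 1.4-fold. Quinuclidine should preserve it with both. Its greater basicity may help deprotonate the phenol, although the cause is unproven.

The procedure follows from these terms.

1. To keep f high, combine dried extract with the sulfonyl chloride and quinuclidine free base in acetonitrile. Allow enough base for the HCl generated, plus an equivalent for a hydrochloride reagent.
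2. Begin at 60 °C for 15 minutes, which suits dansylation but needs confirming for the pyridine reagent.
3. Find the signal plateau by varying base concentration and time in replicate spiked extracts.
4. Because a plateau does not reveal f, react the same n in carbonate, and desalt both sets identically.
5. Compute 100 × A(quinuclidine)/A(carbonate) from absolute areas. With k equal, this is the relative yield, which should approach 100%.
6. Test whether suppression lowers k by injecting a reaction blank during post-column infusion of preformed derivative. Divert the early base peak to waste, and determine the quantification limit in serum.

Equal areas do not imply f = 1, so measure unreacted estradiol if completeness matters. These expectations come from a single laboratory, and other analytes or bases require fresh checks. Finally, f belongs to the pairing of base and reagent: with the activated aryl fluoride MPDNP-F, both DMAP and quinuclidine promote the reaction.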